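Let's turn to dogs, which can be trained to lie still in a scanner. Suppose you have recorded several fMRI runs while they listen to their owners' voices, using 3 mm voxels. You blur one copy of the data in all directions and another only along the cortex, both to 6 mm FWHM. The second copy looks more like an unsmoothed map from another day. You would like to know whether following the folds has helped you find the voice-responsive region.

Count what went into each average. Ideally, that kernel pools about 27 voxels in a volume, but only nine in a sheet as thin as canine cortex. Your winner may simply have done less. So give it two more opponents, untouched data and an ordinary Gaussian that suppresses noise equally. To build the latter, smooth many white noise images on each dog's grid, and reduce the Gaussian's width until both filters leave the same median variance in cortex. Beating that Gaussian suggests the folds matter. Beating the untouched data shows that the smoothing helped at all.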